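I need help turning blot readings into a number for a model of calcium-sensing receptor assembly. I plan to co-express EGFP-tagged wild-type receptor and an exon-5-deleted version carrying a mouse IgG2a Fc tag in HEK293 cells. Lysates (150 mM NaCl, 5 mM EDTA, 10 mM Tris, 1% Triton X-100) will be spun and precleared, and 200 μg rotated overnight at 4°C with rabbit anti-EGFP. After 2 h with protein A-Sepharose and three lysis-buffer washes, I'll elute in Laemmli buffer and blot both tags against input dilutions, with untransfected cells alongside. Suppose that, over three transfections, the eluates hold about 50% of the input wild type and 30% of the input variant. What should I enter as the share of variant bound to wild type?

Dividing 30% by the 50% capture efficiency would give 60%, provided the variant reaches the beads only through wild type. Could it bind them directly? Here it will, because mouse IgG2a Fc binds protein A strongly and survives these washes. Direct capture could explain the entire 30%, and preclearing with protein A would also remove variant beforehand. Untransfected cells contain no variant, so they cannot reveal either effect.

Replace Fc with myc or FLAG, or use anti-GFP nanobody beads without protein A, and include variant-only cells. Then divide background-corrected variant recovery by wild-type recovery. Enter no value from this design, because it cannot measure the bound share.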